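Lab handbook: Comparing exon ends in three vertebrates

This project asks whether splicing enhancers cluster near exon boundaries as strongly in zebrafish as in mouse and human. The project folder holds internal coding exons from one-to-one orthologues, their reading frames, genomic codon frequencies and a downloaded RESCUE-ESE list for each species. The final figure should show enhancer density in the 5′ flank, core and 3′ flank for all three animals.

A quick scan with each species' own list will probably show weak or reversed enrichment in zebrafish, making a prediction artefact look like evolution. That list favours amino acids avoided near boundaries, although fish and mammalian boundaries are much alike. Dividing by core density cannot remove this positional bias.

1. Separate each list into shared and species-specific hexamers, and compare their base composition with coding sequence and verified enhancers. Many verified enhancers are A-rich and C-poor, whereas most zebrafish hexamers are the opposite.

2. Trim exons to whole codons and halve them, so that nothing counts twice. Split leucine, arginine and serine into twofold and fourfold blocks, giving 23 amino acid groups.

3. At each end, regress group frequency on distance over codons 2 to 34. Negative slopes mean boundary preference. This provides a benchmark independent of any motifs.

4. Count each group's codons in all frames of the hexamers. Calculate (observed − expected) / standard deviation from random sets drawn at genomic codon frequencies, so that common codons gain no advantage.

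5. Rank-correlate these scores with the slopes. This is the decisive check, because motifs concentrated near boundaries should give a negative value.

6. Correlate slopes between species. If they agree, suspect any list with odd composition and a positive sign in step 5. If trends differ or are nearly absent, do not borrow mammalian motifs.

7. When a list fails, repeat steps 4 and 5 on the shared and human sets, then scan every species with those that pass. Try both, since human and zebrafish share only a few dozen hexamers.

8. Divide matches by hexamer windows and compare each flank with the core. Keep synonymous shuffling secondary, since it discards signal carried by amino acid choice.

9. Report suspect motifs separately, as they might serve weak splice sites. Distrust differences that change with the list. The density bias is inferred, the replacements are untested in fish, and agreement with boundary trends does not prove function.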